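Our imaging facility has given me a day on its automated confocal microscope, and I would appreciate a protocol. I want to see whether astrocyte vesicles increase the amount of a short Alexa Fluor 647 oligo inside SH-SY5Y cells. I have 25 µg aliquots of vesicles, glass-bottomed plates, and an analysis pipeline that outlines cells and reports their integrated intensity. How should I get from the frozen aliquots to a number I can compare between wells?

The choice that matters most comes before imaging: do not re-pellet the vesicles after loading. It is tempting to clear unbound dye for a cleaner picture, but one ultracentrifugation of an aliquot this small can leave almost no vesicle-associated fluorescence. Wash the cells instead, and let a control account for free oligo.

1. Combine 25 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM. Make a matching tube without vesicles.
2. Freeze both in liquid nitrogen, keep them at −80 °C for 10 minutes, thaw at 25 °C and shake for 10 minutes at 700 rpm. Complete three rounds.
3. Pipette each tube's full contents onto about 100,000 cells in a suitably sized well, bringing it to 250 µL with medium containing vesicle-depleted serum. Both conditions now contain 4 µM oligo.
4. Set up untreated wells for autofluorescence and lipofected wells as a positive control.
5. After four hours, rinse the cells thoroughly and image every well with identical, unsaturated settings.
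6. Average the per-cell intensity in each well. Subtract the oligo-only value from the vesicle value, and also give the fraction of cells above a threshold set on untreated wells.

If the gap is narrow, try a range of vesicle doses. Bright spots can be surface-bound or endosomal material, so an increase proves neither encapsulation nor arrival in the cytosol.

Confirm loading by binding a spare prep to 4 µm aldehyde/sulfate latex beads and rinsing them at low speed. Beads exposed to oligo alone should remain dark. The size of the spin loss has not been widely tested, and you can check yours by comparing beads coated with material from before and after a spin.

Should free oligo light up your cells strongly, or should you need the loaded dose, purify a larger batch and demonstrate its recovery first.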